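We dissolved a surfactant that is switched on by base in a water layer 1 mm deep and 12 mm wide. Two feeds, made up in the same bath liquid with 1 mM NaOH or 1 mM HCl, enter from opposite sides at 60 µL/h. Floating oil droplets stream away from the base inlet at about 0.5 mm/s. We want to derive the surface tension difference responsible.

Surface speed has contributions from pumping, Q/(hL), buoyancy, Δρgh³/(48μL), and surface tension, Δγh/(4μL), for feed rate Q, depth h, width L and viscosity μ. Molar feeds can be dense enough to drive millimetre-deep circulation without any surfactant.

These feeds are millimolar, so Δρ is at most about 0.04 kg/m³. Buoyancy and pumping each supply roughly 1 µm/s, hundreds of times less than the observed speed u. The usual Marangoni reading therefore holds. Balancing surface stress against viscous drag gives Δγ = 4μLu/h, or about 0.02 mN/m.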